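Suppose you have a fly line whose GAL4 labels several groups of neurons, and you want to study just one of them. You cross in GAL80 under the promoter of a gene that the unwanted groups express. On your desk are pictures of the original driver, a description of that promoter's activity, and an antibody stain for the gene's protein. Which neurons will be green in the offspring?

Repression requires enough GAL80 to bind a cell's GAL4, and neither promoter maps nor antibody stains measure that. Subtracting them can therefore remove too many cells on paper. One Cry-GAL80 copy shuts off DvPdf-GAL4 in the two CRY-positive evening cells, yet spares the PDF-positive small ventrolateral neurons, which also contain CRY. So provisionally predict loss where the protein is present and the driver moderate, and suspect escape where the driver is strongest. Then image that exact genotype beside GAL80-free siblings, identify cells with an independent marker, and score both somata and projections.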